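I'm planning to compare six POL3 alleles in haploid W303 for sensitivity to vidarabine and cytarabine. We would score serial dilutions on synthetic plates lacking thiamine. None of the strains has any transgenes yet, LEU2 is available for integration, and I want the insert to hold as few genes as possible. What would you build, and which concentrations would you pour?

The customary design pairs kinases with hENT1, as in thymidine-labelling strains, but that spends a gene on uptake your cells already provide. Integrate just human adenosine kinase (TEF1 promoter, CYC1 terminator) and human deoxycytidine kinase (ADH1 promoter and terminator) at LEU2.

Find your own doses. Follow threefold spots of untransformed yeast, the kinase-bearing parent and its Pol δ proofreading mutant for five days on DMSO and roughly 10–400 μM of each drug. Blot for comparable kinase levels, then assay all six alleles where only the proofreading control is inhibited, and at one higher concentration.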